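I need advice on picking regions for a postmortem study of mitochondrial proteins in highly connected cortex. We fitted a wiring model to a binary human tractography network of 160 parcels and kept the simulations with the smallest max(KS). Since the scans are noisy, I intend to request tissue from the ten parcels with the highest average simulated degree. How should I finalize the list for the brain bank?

Verify those hubs before requesting tissue. Your selection favoured good local structure, since max(KS) notices misplaced short edges more than misplaced long ones, while hub locations depend more on the long ones.

First, rank-correlate simulated and measured parcel degrees, and compare the result with correlations between real people at your parcellation and density. Then count what proportion of measured edges longer than about 90 mm appear in each simulation. If degree agreement falls below the human range, or those edges are largely missing, choose parcels that are consistently hubs in the individual scans.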